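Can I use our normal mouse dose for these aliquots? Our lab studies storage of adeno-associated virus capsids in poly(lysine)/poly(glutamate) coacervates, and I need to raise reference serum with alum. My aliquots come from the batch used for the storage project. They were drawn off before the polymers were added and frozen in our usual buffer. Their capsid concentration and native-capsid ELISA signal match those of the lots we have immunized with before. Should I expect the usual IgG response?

Use your normal dose and schedule, and expect IgG in your usual range.

There is reason to predict a weaker response when virus is recovered from these coacervates and injected with alum. The polypeptides then travel with it and may mask epitopes or compete for the adjuvant, and the salt and sugar used for release might interfere as well. That concern rests on limited evidence, and it applies to material that has been through the procedure.

Your aliquots were taken before any polymer went in, and they are in the same buffer as your earlier lots. They contain neither polypeptides nor release solution. Sharing a parent batch with the storage samples changes nothing, so you have no need for droplet checks, extra animal groups, or a higher dose.

Thaw an aliquot, dose by capsid concentration, and adsorb it to alum as you always do. Collect preimmune serum, give the prime and boosts, and measure IgG against native capsids across serum dilutions. Pool the sera that meet your normal acceptance titer.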